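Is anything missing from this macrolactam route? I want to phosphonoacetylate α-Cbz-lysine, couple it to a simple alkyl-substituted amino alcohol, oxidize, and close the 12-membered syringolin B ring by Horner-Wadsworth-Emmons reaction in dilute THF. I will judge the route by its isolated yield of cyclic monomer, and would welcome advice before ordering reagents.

Add one step at the start. Before phosphonoacetylation, install 2,4-dimethoxybenzyl (Dmb) on the ε-amine using 2,4-dimethoxybenzaldehyde, acetic acid and NaBH₃CN in methanol at 40 °C overnight. Dilution alone leaves these closures at roughly 20–60%, while ε-Dmb takes them to about 80–90%.

Your two amides are not equivalent places for it. In one or more precursors, including the phenylalaninol-derived one, Dmb on the amide adjoining the aldehyde shuts down ring formation. Order the benzaldehyde, alkylate the lysine, and strip Dmb and Cbz together with TFA/thioanisole after closure.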